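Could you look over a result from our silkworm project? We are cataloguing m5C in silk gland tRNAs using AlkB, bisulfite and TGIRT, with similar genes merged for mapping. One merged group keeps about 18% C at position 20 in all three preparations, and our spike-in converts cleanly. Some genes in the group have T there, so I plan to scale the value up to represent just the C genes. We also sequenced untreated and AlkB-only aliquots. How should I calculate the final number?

Hold off on scaling, because the T genes could supply that signal. Their U20 may be acp3U, which survives AlkB and often reads as C after TGIRT. Replicates and spike-ins cannot reveal this.

In the AlkB-only library, assign reads using differences outside position 20. Measure f, the C genes' share, and e, the fraction of T-gene reads showing C. Uridine alone predicts retention near (1−f)·e, and dividing by f would magnify it. Call m5C only if retention clearly exceeds that prediction or persists in independently assigned C-gene reads. Otherwise, exclude the site.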